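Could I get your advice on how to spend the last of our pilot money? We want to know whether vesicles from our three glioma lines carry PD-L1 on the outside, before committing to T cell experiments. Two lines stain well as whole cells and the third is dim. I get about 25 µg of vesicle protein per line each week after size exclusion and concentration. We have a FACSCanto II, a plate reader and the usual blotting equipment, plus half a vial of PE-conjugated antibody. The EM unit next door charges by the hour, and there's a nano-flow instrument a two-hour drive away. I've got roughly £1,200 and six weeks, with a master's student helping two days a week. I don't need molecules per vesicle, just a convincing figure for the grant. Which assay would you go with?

I'd use bead-capture flow on your Canto. It detects surface PD-L1 on intact vesicles, which are mostly too small for that instrument to see individually.

1. Buy anti-CD63 or mixed tetraspanin capture beads, a matched PE isotype and PE anti-CD81, reserving money for more PD-L1 antibody. Borrow a knockout or confirmed PD-L1-negative line now, as the dim line isn't a true negative.
2. Spend two weeks optimising on a bright line. Try 1, 3 and 10 µg of vesicles per tube, capture overnight at 4 °C, then stain and wash. Keep bead numbers low to increase the signal per bead.
3. Run three independent harvests per line at equal input. Include identically prepared vesicles from the negative line, isotype, blocked beads with antibody alone, processed unconditioned medium, and CD81 to confirm comparable capture.
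4. Have your student blot 10 µg of each prep for PD-L1, TSG101 and calnexin, alongside cell lysate.

Histograms, replicate medians and a matching blot should make a convincing figure. Antibody can stick to vesicles lacking its target more than the isotype does, so call a line positive only if it consistently exceeds the negative vesicles. Blocking with excess unlabelled antibody is a weaker fallback if you can't get a negative line.

If the signal is weak, treat cells with interferon gamma (20 ng/ml for 48 hours) as a positive control, and fall back on a PD-L1 ELISA with intact vesicles. Spend anything left on immunogold EM of your best line. Nano-flow is only worth the drive if you need the fraction of positive vesicles.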